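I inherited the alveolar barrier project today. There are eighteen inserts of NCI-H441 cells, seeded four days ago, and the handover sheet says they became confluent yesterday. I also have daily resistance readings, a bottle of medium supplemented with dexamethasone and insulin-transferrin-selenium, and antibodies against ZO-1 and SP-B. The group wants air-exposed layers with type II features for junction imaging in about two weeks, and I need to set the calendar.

The natural first move is to take off the apical medium now that the layers have closed. Would I lose anything by doing that?

I would if these were primary fetal alveolar cells in small-molecule medium. There, a type I-like sheet forms first, and HTII-280+ type II cells gather on it afterward, more successfully while submerged. Lifting at closure leaves fewer of them, so I would allow 7–14 days under medium and then 7–14 in air.

But these are H441 cells, an established adenocarcinoma line with some club cell and type II features. Those features belong to the cells already forming the monolayer. They do not lay down a type I-like sheet and then build a separate type II population on it. I have no such population to wait for, so the ordinary schedule stands.

1. Today I will inspect every membrane for holes and measure resistance, subtracting a blank insert and multiplying by membrane area.
2. I will fix three inserts as a baseline and move the others into the supplemented medium, since dexamethasone helps this line polarize and tighten.
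3. Tomorrow I will drain the upper chambers of twelve inserts. The remaining three will stay submerged so that I can tell the effect of air from time in culture.
4. I will feed every two days, noting and removing any liquid that leaks upward in the lifted inserts.
5. Twice a week I will briefly add warm apical medium, let it equilibrate, read resistance, and remove it again. Persistently leaky inserts will be excluded.
6. After about twelve days in air, I will fix both groups together and stain for ZO-1, SP-B, and nuclei, looking for continuous junctions.

My report will describe these as a cell line model, since SP-B staining does not make them true type II cells. The airlift goes on the calendar for tomorrow.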